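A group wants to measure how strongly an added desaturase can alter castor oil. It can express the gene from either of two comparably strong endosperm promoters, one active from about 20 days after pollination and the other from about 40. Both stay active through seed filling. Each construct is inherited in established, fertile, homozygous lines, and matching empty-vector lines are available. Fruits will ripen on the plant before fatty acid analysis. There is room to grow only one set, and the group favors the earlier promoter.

Use the earlier promoter, as the group intends. The choice follows from how a harvested seed acquires its oil.

Let f be the fraction of final oil made after the gene becomes active. Suppose a fatty acid makes up a share A of oil produced without the gene and a share B of oil produced with it. Ignoring turnover, its share at harvest is (1 − f) × A + f × B. Subtracting the control value, A, leaves a measurable change of f × (B − A). Expression that begins before oil accumulates brings f close to one and gives the largest change.

Next consider sample numbers. Starting with N fruits, a survival fraction s and an expressing fraction e, the usable number is N × s × e. Obtaining n samples therefore takes N = n ÷ (s × e).

These two results conflict when the gene is delivered by injecting Agrobacterium into attached seeds. Injection at 20–30 days drives s almost to zero within 20 days. One then injects at about 40 days, during the fastest oil synthesis, and still allows for 50–60% loss, even with a dilute suspension and a pressure-release hole.

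Here the seeds inherit the gene. Nothing punctures or infiltrates them, so starting early carries no injection penalty, and delaying would only shrink f. The work can proceed in the ordinary way.

1. Grow several independent early-promoter lines alongside the empty-vector lines, with positions randomized.
2. Self-pollinate and tag the flowers, allowing spares for the greenhouse's normal fruit loss.
3. Confirm expression in a few developing seeds from each line.
4. Record seed set and abortion, since the gene itself could affect development.
5. Harvest at equal maturity and measure fatty acids by gas chromatography.
6. Average seeds within plants and plants within lines, then compare the transgenic lines with the controls.

With f near one, that difference approximates the full effect, B − A.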